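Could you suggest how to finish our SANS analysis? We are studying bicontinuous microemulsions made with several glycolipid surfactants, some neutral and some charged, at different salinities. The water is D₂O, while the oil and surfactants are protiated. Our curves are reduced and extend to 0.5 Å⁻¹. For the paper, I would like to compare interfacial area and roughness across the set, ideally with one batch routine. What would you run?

Make the routine decide whether each curve supports those numbers. Large sugar heads can contribute extra tail intensity, which biases a diffuse Porod fit towards low roughness and high area. Watch the charged, salt-free samples especially. Di-rhamnolipid can lose its Porod region entirely, although nobody should assume that all glycolipids do.

Begin with Teubner–Strey fits for the spacing d and correlation length ξ, which you can publish throughout. Next, remove a separately constrained background and fit Kq⁻⁴exp(−q²t²). Have the routine draw q⁴exp(q²t²)I against q over the whole tail, repeating with slightly different backgrounds and t.

Wherever a shoulder persists, leave t blank, and omit S/V or flag it as probably too high. Do not crop the shoulder away.

For flat curves, use S/V = πφ(1−φ)K/Q, taking φ as oil/(oil + water) by volume and computing Q = ∫q²I dq consistently. Print (d/2)(S/V)/[φ(1−φ)] beside each area, since values beyond about 6–7 suggest overestimation. Head both result columns "apparent", and avoid claiming that a t of 1–2 Å shows a sharp film.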